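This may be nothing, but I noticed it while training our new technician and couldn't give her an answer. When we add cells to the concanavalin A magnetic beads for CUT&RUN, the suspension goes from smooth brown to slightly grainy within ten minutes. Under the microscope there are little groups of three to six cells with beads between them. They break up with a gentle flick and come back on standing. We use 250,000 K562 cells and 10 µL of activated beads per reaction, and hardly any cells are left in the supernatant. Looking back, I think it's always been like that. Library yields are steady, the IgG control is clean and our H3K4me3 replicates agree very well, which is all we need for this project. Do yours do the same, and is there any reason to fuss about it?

That's normal for ConA beads, and there's no reason to fuss. Each bead carries many ConA molecules and each cell is covered in glycans they recognize, so one bead can hold two cells and one cell can hold several beads. Small groups form as binding proceeds, and the suspension turns grainy. You can tell your technician that she's seeing lectin agglutination, much like the clumping antibodies produce in a blood typing test.

Your 250,000 cells with 10 µL of beads is within the usual range, and the nearly empty supernatant shows that capture is efficient. Groups of three to six cells that part with a flick are no real barrier to antibody or pAG-MNase, as your steady yields, clean IgG and matching replicates bear out. I'd leave the protocol as it is.

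A few habits are worth passing on while she's learning:

- Resuspend by flicking or gentle pipetting at each buffer change. There's no need to get it perfectly smooth, and hard vortexing can damage permeabilized cells.
- Keep the beads covered with liquid during incubations, since any stranded on the wall or in the cap can dry out.
- Have the next buffer ready before removing the supernatant, so the pellet spends little time exposed on the magnet.

The change that would deserve attention is large or stringy clumps that won't disperse, especially alongside falling yields or rising IgG background. That usually means cells have lysed and released DNA, and you'd check starting viability, handling and digitonin concentration.

Take a photo of a typical tube and a microscope field on your next run and add them to the protocol, so the next new person knows what a good prep looks like.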